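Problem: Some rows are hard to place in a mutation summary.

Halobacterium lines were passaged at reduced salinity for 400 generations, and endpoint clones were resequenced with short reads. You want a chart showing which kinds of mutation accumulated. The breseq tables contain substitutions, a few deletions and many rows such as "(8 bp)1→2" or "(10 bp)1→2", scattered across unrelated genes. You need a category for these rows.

Solution: File them provisionally under insertion sequence (IS) insertions. Halobacterium elements commonly duplicate about 8–11 bp of target, and breseq may list that repeat while omitting the kilobase or so between its copies. Charting these rows as small indels would therefore hide transposition. Changes within existing repeats are more likely slippage.

How often this assignment errs is unknown, so test representatives of each length. Reads passing from both flanks into an element, or a flanking PCR product roughly 0.5–2 kb above the ancestor's, support insertion. Reads crossing both adjacent copies into unique flanks establish a tandem duplication.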